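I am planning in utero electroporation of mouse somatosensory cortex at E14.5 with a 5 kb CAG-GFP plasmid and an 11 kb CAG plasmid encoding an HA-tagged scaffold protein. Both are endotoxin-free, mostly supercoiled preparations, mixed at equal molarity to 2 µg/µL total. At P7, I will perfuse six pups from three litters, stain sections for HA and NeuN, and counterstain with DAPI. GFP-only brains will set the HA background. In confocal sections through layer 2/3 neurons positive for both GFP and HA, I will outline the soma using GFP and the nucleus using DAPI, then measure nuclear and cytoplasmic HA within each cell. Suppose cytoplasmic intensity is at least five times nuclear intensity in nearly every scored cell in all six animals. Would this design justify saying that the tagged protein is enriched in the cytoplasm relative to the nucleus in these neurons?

The larger plasmid may enter fewer cells than the GFP plasmid, and expression will vary widely among the cells that receive it. That would matter if you were using GFP to infer how much scaffold a neuron contains. But you score only cells with visible HA and compare two compartments within each, so every neuron supplies its own reference. Agreement across six pups from three litters also makes a peculiar surgery or perfusion an unlikely explanation.

Could the nucleus look empty because antibodies fail to reach it? DAPI cannot tell you, since it is so much smaller than an antibody, but NeuN is an antibody stain for a largely nuclear protein in the same sections. Ordinary nuclear NeuN labelling would make poor access hard to argue. Selective masking of nuclear HA remains conceivable, although it would have to hide about four fifths of the signal in nearly every cell to make an even distribution look like yours.

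The optics mostly work against your result. These neurons have nuclei roughly ten micrometres across, much thicker than a confocal section, surrounded by a thin rim of cytoplasm. Blur and imperfect outlines would dim that rim and add signal to the nucleus, shrinking the ratio. Nonspecific cytoplasmic staining could enlarge it, but your GFP-only brains measure that contribution. If nuclear signal is close to background, the exact ratio will be unstable, while the direction of the difference stays clear.

The tag or strong CAG expression might put the protein somewhere its endogenous counterpart would not go. Your sentence, however, concerns the tagged protein in these neurons, which is what you measure. Nor does it claim that the protein never enters the nucleus, so a small or shuttling nuclear pool would not contradict it.

Yes, that outcome would justify your statement, and I would be confident in it. Run the experiment as designed and report that the tagged protein is enriched in the somatic cytoplasm relative to the nucleus at P7.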